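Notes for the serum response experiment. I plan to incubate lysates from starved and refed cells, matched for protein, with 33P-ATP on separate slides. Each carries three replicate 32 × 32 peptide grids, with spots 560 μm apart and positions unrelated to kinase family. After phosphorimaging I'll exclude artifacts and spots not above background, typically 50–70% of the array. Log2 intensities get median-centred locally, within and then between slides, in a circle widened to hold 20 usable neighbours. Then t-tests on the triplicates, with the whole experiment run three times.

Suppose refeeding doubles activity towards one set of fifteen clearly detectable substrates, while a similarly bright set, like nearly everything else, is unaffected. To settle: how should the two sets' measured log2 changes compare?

A doubling of activity adds one log2 unit to a spot's intensity, provided that labelling is roughly linear and background is subtracted. Local centring then subtracts the median of the neighbours, so the question is whether that median follows the biological change or just the technical variation.

One concern is that excluding so many spots makes the correction too coarse. With 30–50% of spots usable, finding 20 neighbours takes roughly 40–70 positions, a circle of radius 2–2.6 mm on a grid about 18 mm wide. That is still local enough to follow broad gradients in incubation or washing. Finer blemishes could remain, but they would have to approach twofold and repeatedly fall on the responsive peptides to erase the effect. With scattered positions, replicate grids and fresh slides, they should mainly add noise to both sets.

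Another concern is that the responders raise their own reference. However, fifteen among roughly 300–500 usable spots is only 3–5%, or about one per neighbourhood. One raised value moves a median of twenty by at most about one rank, generally a small fraction of the one-unit effect. Substantial cancellation would require responders to fill much of the circle, which this layout makes unlikely. Both sets are also clearly detectable, so the background cutoff should not selectively remove their lower readings.

The responsive set should therefore show a change close to +1 log2 unit and the unaffected set a change close to zero. Individual peptides will scatter, and some may miss significance in a triplicate test, but the sets should differ by about one unit, with at most slight compression from normalization.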